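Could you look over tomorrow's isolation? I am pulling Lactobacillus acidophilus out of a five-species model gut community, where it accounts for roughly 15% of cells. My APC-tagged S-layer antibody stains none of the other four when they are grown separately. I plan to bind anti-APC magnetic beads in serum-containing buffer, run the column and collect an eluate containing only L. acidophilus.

Add a digestion before the column. Even unstained species can adhere to your target and ride through the washes with it. Once the beads are bound, wash away the serum thoroughly, as it inhibits trypsin. Incubate the pellet in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, then load. This can free the passengers while sparing the APC signal and magnetic retention. Evidence across antibodies is lacking, so compare against an undigested half, verify purity by plating and sequencing, and shorten the treatment if yield suffers.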